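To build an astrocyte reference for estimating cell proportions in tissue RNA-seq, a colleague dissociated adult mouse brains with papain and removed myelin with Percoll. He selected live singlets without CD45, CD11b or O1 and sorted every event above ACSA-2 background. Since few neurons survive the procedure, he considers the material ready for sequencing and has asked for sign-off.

Events with intermediate ACSA-2 staining carry both neuronal and endothelial RNA through all of these gates. Poor neuron survival does not prevent this, possibly because RNA-bearing fragments register as live. His reference would therefore credit astrocytes with other cells' transcripts.

He should repeat the sort, gating intermediate and high events separately and using their distinct forward and side scatter to refine the border. Only the high fraction belongs in the reference. Before sequencing, he should confirm by qPCR that its Snap25 and Pecam1 levels are very low relative to his original material and unsorted suspension.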